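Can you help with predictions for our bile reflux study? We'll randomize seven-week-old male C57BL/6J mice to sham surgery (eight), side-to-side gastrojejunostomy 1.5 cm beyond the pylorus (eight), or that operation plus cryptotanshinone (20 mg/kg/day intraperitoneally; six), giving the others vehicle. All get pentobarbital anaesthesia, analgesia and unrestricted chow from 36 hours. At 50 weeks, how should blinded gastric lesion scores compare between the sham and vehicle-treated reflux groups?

Let's draw the plumbing first. We join the stomach to the small bowel while leaving the pylorus open, giving intestinal contents a route back into the stomach with no sphincter. Is 1.5 cm far enough along to deliver bile? That site is arguably still duodenum in a mouse, but the bile duct enters proximally, so we should be near or beyond its opening. To lose the exposure, we would need most stomas to close or carry almost nothing, which is unlikely with a properly made anastomosis. We can confirm patency and gastric bile acids at necropsy.

Next, could altered feeding or nutrition produce the difference? We remove no stomach, preserve the normal route and allow food to bypass only a very short stretch of bowel. We expect an early weight dip, but unrestricted chow and nearly a year of recovery make sustained malnutrition unlikely. It would take a severe, lasting deficit to rival the direct effect of bile and pancreatic juice on the mucosa, and a modest weight difference would not readily explain glandular hyperplasia or metaplasia. Routine weights would reveal a deficit that large.

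So at 50 weeks we expect clearly higher gastric lesion scores in the vehicle-treated reflux group. Shams should be normal or nearly so, while reflux mice should show chronic inflammation, hyperplasia and variable atrophy or metaplasia, strongest near the anastomosis. Some may develop dysplasia, but we do not need invasive cancer for the groups to separate.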